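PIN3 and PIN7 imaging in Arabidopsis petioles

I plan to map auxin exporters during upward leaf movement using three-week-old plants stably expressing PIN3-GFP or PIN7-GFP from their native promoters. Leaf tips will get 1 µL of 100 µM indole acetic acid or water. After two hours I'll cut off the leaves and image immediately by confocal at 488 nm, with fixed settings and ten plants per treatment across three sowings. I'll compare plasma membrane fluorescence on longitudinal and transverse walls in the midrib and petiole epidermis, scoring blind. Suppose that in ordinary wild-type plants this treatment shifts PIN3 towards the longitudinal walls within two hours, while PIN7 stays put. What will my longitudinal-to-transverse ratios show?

The PIN3-GFP longitudinal-to-transverse ratio should be higher after auxin than after water, while the PIN7-GFP ratio should be about the same in both treatments. Neither baseline need equal one, so compare each line with its own water control.

A tagged extra copy could in principle disturb auxin transport, but it would have to block or create relocalisation to change this result. Native-promoter PIN3 and PIN7 fusions are standard functional reporters, and any modest dosage effect is shared by treated and control plants, so that is unlikely. Imaging immediately leaves little time for redistribution after cutting, and the ratio cancels overall brightness differences. Average the cells within each plant before comparing treatments.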